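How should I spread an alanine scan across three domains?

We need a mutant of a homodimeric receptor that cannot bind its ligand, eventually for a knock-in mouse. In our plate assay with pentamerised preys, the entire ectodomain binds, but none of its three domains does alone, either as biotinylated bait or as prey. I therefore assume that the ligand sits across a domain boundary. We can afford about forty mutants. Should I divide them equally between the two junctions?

Hold the order, because your data do not yet point to a junction. A single domain from a homodimer can be negative both ways on plates yet bind with roughly normal affinity by surface plasmon resonance (SPR). If yours does, all forty mutations could miss the site. The evidence for this is too limited to give odds, so measure your three fragments directly.

Load a streptavidin chip with about 150 response units of tag-only reference and molar equivalents of each biotinylated domain and the entire ectodomain. Inject freshly gel-filtered monomeric ligand at 20 µl/min, covering 0.1 to 10 times the ectodomain's KD. Subtract the reference and fit the plateaus against ligand concentration C using R = Rmax × C / (KD + C).

If one domain reproducibly shows specific, saturable binding with a KD close to the ectodomain's, concentrate your mutants on its exposed surface and test them in the entire ectodomain. If none binds, even at higher density with a matched reference, check folding and oligomeric state. Then let adjacent pairs and forced dimers guide the scan.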